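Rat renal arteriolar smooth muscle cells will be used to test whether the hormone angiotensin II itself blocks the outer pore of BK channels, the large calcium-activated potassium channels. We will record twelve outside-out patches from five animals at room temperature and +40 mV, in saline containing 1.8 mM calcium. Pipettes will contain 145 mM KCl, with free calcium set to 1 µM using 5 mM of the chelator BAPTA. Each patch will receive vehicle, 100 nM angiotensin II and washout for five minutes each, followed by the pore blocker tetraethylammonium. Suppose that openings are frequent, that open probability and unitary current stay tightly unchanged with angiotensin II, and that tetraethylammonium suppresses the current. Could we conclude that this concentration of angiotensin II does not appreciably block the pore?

A pore blocker has to show up in one of the two quantities you are measuring. Slow or intermediate block inserts nonconducting intervals and lowers open probability, while block too fast to resolve lowers the apparent unitary current. With frequent openings, even a blocker that needs an open channel has ample opportunity. Five minutes is also adequate, since a modest association rate of a million per molar per second gives a binding event about every ten seconds at 100 nM.

An excised patch is not entirely free of signalling, and angiotensin receptors and G proteins may come along with the membrane. That would complicate a decrease in activity, which could then be either direct or receptor mediated. To spoil your result, though, signalling would have to raise activity by just enough to cancel block, through both application and washout, in twelve patches with differing numbers of receptors. That is very unlikely.

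Similarly, BAPTA does not clamp calcium perfectly. At 1 µM free calcium it is roughly four fifths occupied, leaving about 1 mM available, so calcium entering through a closely adjacent channel could still reach a BK channel. But steady entry would be present during vehicle too, and any change caused by the hormone would again need to match the block almost exactly to hide it.

Some peptide could also be lost to tubing or degradation. A tiny patch has negligible capacity to deplete the bath, however, and losing a tenth of the dose would reduce any block by at most about a tenth, which would not turn an appreciable effect into none. Suppression by tetraethylammonium shows that your solutions reach the outer face and that the recording can register block.

Yes, you could conclude with good confidence that 100 nM angiotensin II does not appreciably block the outer pore of these channels under your recording conditions. None of these possibilities offers a credible way to conceal block, so go ahead as planned.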